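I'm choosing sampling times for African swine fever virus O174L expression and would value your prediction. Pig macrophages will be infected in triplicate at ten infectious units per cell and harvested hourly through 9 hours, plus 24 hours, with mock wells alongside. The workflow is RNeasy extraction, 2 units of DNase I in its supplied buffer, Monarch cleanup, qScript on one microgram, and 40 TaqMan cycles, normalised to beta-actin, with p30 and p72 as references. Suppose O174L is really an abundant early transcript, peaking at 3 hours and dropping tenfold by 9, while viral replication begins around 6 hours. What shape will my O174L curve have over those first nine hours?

My first concern is that O174L has no introns, so the TaqMan assay cannot distinguish its cDNA from viral DNA, which starts accumulating just as the transcript falls. I need to compare their amounts.

As rough estimates, an abundant early transcript might reach 1,000 copies per cell at 3 hours, leaving 100 at 9 hours. Ten infectious units might bring in tens to hundreds of genomes, and three hours of replication might raise that to between 1,000 and 10,000. If RNeasy carries over a few percent and DNase leaves 1% of that or less, I get a few copies per cell at most, against 100 transcripts. Even allowing for imperfect reverse transcription, that is a minor addition. Erasing the decline would take about 900 surviving copies per cell.

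Could the DNase run out? Two units can digest roughly 2 μg of DNA in ten minutes under suitable conditions. A million macrophages contain about 6 μg before extraction, and 10,000 viral genomes per cell add about 2 μg. After the column, I expect only a few hundred nanograms, and the enzyme is in its proper buffer, so capacity looks adequate. A no-reverse-transcriptase reaction at 9 and 24 hours would confirm this cheaply.

I also wonder about beta-actin, because host shutoff could shrink the denominator. It would have to fall tenfold between 3 and 9 hours to flatten the curve. A twofold fall seems more plausible and would merely make the decline look fivefold. With a fixed microgram of input, the raw actin Ct values will reveal that drift.

I therefore expect a rapid rise over the first two hours, a peak at about 3 hours, and a decline to roughly a tenth to a fifth of the peak by 9 hours, without a rebound when replication begins. The curve should look early, like p30, while p72 rises later. Hourly sampling will capture it well.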